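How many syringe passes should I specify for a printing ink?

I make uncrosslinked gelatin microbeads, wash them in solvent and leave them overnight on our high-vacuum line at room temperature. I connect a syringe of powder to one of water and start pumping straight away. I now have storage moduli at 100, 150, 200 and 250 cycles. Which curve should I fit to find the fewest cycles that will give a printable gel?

Curves like yours arise from two processes: beads take up water, and shear then sticks their hydrated surfaces together. High vacuum slows the first process even without heat, so many of your early strokes probably arrive before the beads can bond. Any fit would build that delay into your specification and overstate the cycles that readily wetting beads need.

Change the drying before you fit anything. Spread the washed beads thinly in a ventilated place for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once their mass is steady, seal them with no final vacuum step. A 20 µL water droplet should sink into the powder in about a second.

Your existing stock is still usable if it stands in water for 60 minutes before you pump.

Then remeasure the curve with bead size and trapped air fixed, and interpolate to the modulus your printer needs. The drying evidence covers only one porcine type A gelatin, so check yours with three rested and three immediately mixed samples.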